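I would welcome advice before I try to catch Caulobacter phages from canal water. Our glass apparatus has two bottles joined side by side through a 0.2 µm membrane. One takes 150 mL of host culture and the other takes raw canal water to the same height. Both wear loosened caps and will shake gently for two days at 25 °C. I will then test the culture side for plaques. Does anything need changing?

Your culture is 150 mL and stands level with the sample. There is no height difference to drain it, and two days of evaporation past a cap will remove a negligible fraction. Liquid loss matters in tiny membrane-bottom wells sitting above a reservoir, where adhesive PCR film is needed to protect phage yield. Your caps can stay loose.

Go ahead as planned, with 1 mM CaCl2 in the medium. At harvest, filter some culture and plate dilutions on the host, alongside filtrate from a culture never exposed to canal water.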